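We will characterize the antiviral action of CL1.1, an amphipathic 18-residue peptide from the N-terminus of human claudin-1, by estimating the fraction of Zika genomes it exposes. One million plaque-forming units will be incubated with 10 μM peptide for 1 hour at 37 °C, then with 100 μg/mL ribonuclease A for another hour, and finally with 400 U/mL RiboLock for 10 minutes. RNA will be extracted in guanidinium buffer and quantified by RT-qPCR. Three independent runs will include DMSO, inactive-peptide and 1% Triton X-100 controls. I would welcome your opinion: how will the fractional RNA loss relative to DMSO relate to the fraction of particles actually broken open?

RNA loss reports particle opening if exposed genomes are digested and enclosed genomes survive. One possible failure is inhibition of ribonuclease A by the peptide, which would make broken particles look intact. At 100 μg/mL, the enzyme is about 7 μM, so 10 μM peptide would need very tight, nearly stoichiometric binding to suppress it. Even 1% residual activity would equal 1 μg/mL acting for an hour, and one cut within the amplicon prevents detection. Nothing about a short, membrane-seeking claudin fragment suggests such potent inhibition.

The opposite error could arise at extraction. One unit of RiboLock half-inhibits about 5 ng of ribonuclease A, so 400 U/mL addresses roughly 2 μg/mL, only a small fraction of the enzyme present. The effective stop is therefore the guanidinium, which denatures the ribonuclease as it opens the remaining virions. With prompt mixing into full-strength buffer, ideally containing reducing agent, losses should be small. Any proportional loss shared with the DMSO sample also cancels in the ratio.

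Finally, a small envelope lesion might inactivate a particle without admitting the enzyme, or capsid protein might shield the amplicon. Flavivirus cores are loosely organized and unlikely to offer much protection against this digestion, and near-complete loss with Triton would confirm that. Lesions too small to admit a 14 kDa protein would go uncounted, but those do not expose the genome in the sense being measured.

The fractional loss, calculated as one minus the peptide-to-DMSO RNA ratio, should therefore approximately equal the fraction of initially intact, genome-containing particles broken open. A tenfold fall, about 3.3 cycles, means roughly 90% were opened. Free RNA already in the stock is digested in both arms, and Triton defines the assay's floor. The estimate covers all genome-containing particles, so it need not match the loss of plaque-forming units.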